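Finding almost no product inside engineered bacteria, one might hastily declare their pathway inactive. Yet cells fed fluoride can make a fluorinated sugar phosphate that collects mainly in the medium, possibly by leaking through damaged membranes. Harvesting the cells throws it away. In any field, a weak result may mean that the wrong fraction was saved.

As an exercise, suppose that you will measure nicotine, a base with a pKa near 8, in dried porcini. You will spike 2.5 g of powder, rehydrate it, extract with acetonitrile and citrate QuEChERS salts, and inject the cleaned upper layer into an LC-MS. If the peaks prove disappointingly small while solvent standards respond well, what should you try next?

The solution begins with the part of the sample that never reaches the instrument. The upper layer is equivalent to the harvested cells, and the lower, watery layer to their medium. Citrate keeps the pH near 5, where nicotine is charged and may favour the water. Small peaks could then be wrongly blamed on inadequate grinding or mixing. The cases differ usefully, however: bacteria need their medium, whereas this water is optional.

For tropane alkaloids spiked into dried tea, customary hydration markedly reduces the signal, probably through such partitioning, and acetonitrile alone works better. Nicotine in mushrooms warrants the same suspicion but needs its own test. Shake the dry powder in 20 mL of acetonitrile for 30 minutes, then add 1.6 g of salts. Run hydrated portions alongside, using equal acetonitrile. For each, divide the raw area of a spike added before extraction by that of one added afterward. If water causes the loss, omitting it should raise this ratio. Keep rehydration only if the comparison supports it.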